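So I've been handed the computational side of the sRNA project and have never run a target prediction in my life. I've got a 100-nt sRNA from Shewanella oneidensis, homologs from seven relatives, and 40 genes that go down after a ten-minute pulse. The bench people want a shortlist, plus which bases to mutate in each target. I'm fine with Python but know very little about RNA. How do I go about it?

I'd use CopraRNA, which exploits conservation, and cross its predictions with your 40 genes.

1. Submit all eight sRNAs with their RefSeq genome accessions to the Freiburg web server.
2. Run IntaRNA on the 40, from 200 bases upstream to 100 downstream of each start codon, to catch unconserved targets. Scan whole transcripts for those without hits.
3. Group genes by operon, since one site can lower several.
4. Shortlist five to ten, favouring sites near the start codon that pair with a conserved, unpaired sRNA stretch (check with RNAalifold).
5. Swap two or three central G-C pairs, designing matching sRNA changes to restore pairing. Spare the ribosome binding site and start codon, and keep coding changes synonymous.
6. Mask each top site and predict again. If the same sRNA bases match a second site, even weakly, design changes at each and at both, since repairing only one may not restore repression.

Rerun IntaRNA to confirm that each mutant alone weakens binding and the pair restores it.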